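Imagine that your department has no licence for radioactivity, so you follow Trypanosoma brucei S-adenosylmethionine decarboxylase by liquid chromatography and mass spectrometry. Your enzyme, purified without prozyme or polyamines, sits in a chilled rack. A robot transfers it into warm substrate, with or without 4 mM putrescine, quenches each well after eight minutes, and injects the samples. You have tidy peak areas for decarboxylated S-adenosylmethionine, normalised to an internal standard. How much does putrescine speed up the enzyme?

Most of you would divide one peak area by the other, reasoning that so much putrescine must act instantly. But concentration does not guarantee speed. This enzyme appears to activate slowly, for reasons nobody has proved, and your peak contains product made while it was still getting going. Your ratio risks being too low, however good the spectrometer is. Even the rate in the eighth minute may fall short.

So reprogram the robot. Have it mix enzyme with putrescine in one set of wells and with buffer in another. Seal both, and leave them at 37°C for two hours. Only then add a little warm substrate, holding putrescine at 4 mM in the treated wells. Quench within the linear range, subtract blanks and take your ratio.

That treatment reportedly gives maximal stimulation without altering basal activity, but the evidence is limited. Try waits of 0, 30, 60, 120 and 180 minutes yourselves. You are looking for a plateau with putrescine and an unchanged rate without it.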